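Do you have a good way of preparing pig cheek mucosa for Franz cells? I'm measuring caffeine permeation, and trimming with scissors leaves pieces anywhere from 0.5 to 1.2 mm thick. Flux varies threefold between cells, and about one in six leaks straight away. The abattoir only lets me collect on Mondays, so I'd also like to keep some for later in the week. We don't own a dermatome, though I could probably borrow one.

I'd switch to heat-separated epithelium. It holds the main permeability barrier, and removing the uneven connective tissue should reduce both your scatter and the scissor nicks that probably cause the leaks.

Ask for cheeks taken before scalding, carry them in ice-cold Krebs buffer or PBS, and reject bitten or scarred areas. Use the same region each time, remove the muscle, and immerse the mucosa in saline at 60 to 65 °C for about a minute. Peel off the epithelium with blunt forceps, float it flat in buffer and lift it onto a wetted filter support, with the oral surface facing up. Leave a few millimetres beyond the orifice, clamp gently and equilibrate for 30 minutes at 37 °C.

Before dosing, check for leaks with buffer in the donor chamber and clear any bubbles underneath. If you can, measure electrical resistance and reject pieces well below the rest. Leaks at the rim point to clamping, while central ones suggest damaged tissue. Aim for six cells per condition across at least three pigs, with every pig represented in every condition, since some variation will remain.

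Borrow the dermatome if peeling keeps tearing the sheets or you need viable tissue. Set it to about 500 µm, pin the chilled cheek flat and measure each piece between two slides with a micrometer.

Use fresh tissue on Monday and freeze the rest that day, before separation. Blot it, wrap it flat in foil and bag it in single portions at minus 80 °C, or minus 20 °C for a few days. Thaw once in room-temperature buffer. Freezing can increase permeability, so compare fresh and frozen cheeks from the same pigs before pooling results.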